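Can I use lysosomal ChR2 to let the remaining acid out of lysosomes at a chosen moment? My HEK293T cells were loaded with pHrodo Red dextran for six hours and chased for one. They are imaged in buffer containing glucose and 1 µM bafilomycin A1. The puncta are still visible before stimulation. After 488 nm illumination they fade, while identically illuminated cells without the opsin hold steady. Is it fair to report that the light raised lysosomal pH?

Most people would start by reading dimmer pHrodo as higher pH and attributing it to protons leaving through the channel. Here, that reading is right.

The time to distrust predictions from ChR2's proton permeability is when V-ATPase is working. Under those conditions, activating it can acidify lysosomes, possibly because cation efflux makes pumping easier. Someone wanting to raise pH without drugs should use lysosomal NpHR3.0 and 594 nm light.

Your buffer, however, contains bafilomycin A1. The pump is blocked, so it cannot outrun the leak, and ChR2 is expected to alkalinise the lumen as the remaining gradient dissipates. Your steady controls also argue against bleaching or drug-induced drift as the cause of the fading.

Keep your construct and analyse the movies as usual. Subtract background, divide by the prestimulation signal, and plot F/F0 beside the control trace. Report light-induced alkalinisation in the presence of bafilomycin. You only need a calibration curve if you want to express the change in pH units.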